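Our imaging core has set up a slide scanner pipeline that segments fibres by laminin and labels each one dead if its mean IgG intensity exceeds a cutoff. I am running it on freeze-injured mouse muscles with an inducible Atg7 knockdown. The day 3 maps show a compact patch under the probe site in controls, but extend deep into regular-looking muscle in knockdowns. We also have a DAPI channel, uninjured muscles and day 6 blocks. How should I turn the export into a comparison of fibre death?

Change the classification rule first. Intensity tells the software that a membrane let IgG through, but the deep fibres may have survived that. They could add tens of percentage points to your knockdown estimate.

1. Export each fibre's area, shape, nuclear position and surrounding nuclear density as well as its intensity.
2. Calibrate the cutoff and size range on each group's uninjured muscles, since knockdown fibres may start smaller.
3. Assign positive fibres with normal geometry, peripheral nuclei and no nearby infiltrate to a leaky class. Reserve necrotic for positive, infiltrated fibres, usually shrunken or distorted. Give regenerating and uncertain objects their own bins.
4. Validate the labels blind against adjacent H&E sections.
5. Divide each class count by the section's total fibres and multiply by 100, giving one value per class per mouse.

Then cut the day 6 blocks, because survival is not established for your model. Deep muscle that remains full-sized, with peripheral nuclei, sarcolemmal dystrophin and no IgG, supports recovery. Small, centrally nucleated fibres containing embryonic myosin indicate death and regeneration. Falling intensity alone fits both.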